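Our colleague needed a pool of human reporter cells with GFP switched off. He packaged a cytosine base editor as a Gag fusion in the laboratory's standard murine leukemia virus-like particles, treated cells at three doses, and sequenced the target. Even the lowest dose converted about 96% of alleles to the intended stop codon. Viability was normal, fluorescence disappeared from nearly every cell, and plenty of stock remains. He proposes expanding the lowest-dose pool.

The proposal is sound, and he should expand that pool.

A reviewer should think about packaging when a new Gag-editor fusion gives weak editing or plateaus well short of completion. Because the two parts are translated together, native viral Gag codons can limit how much editor human producer cells supply, even if the editor expresses well alone. In that situation, one would humanize the fusion's Gag codons and compare cargo and editing before blaming the deaminase or DNA repair.

The deciding fact here is the nearly complete conversion at the lowest dose. Editor supply is plainly sufficient for this job, whatever codons the plasmid contains. Additional cargo could recover only a few percentage points, and he has no shortage of material that would justify rebuilding the construct.

He should finish the ordinary checks by inspecting the reads for bystander changes and indels, confirming that fluorescence stays off after passaging, and freezing early stocks. His record should give the construct, batch, guide and dose, since the measured efficiency belongs to this formulation at this target.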